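This method is for dividing a fixed sequencing budget among related metagenomes for co-assembly and binning. In simulated communities of about 100 species, older coverage-based binners (CONCOCT, MaxBin and MetaBAT) lose accuracy as reads are spread over more, shallower samples. MetaGen, a multinomial mixture of raw counts, improves instead. With many samples near 1× each, expect the older binners to trail it by about 0.2 or more in adjusted Rand index.

One possible cause is that log transforms, pseudocounts and Gaussian approximations fit near-zero coverage badly. Another is that these binners struggle with extra coverage dimensions at any depth. The mixture probably improves because more samples make species' abundance profiles easier to distinguish.

Give the older binners fewer, deeper samples. Keep each sample's coverage separate, even when co-assembling: in mouse gut communities, separate shallow samples yield about a third more high-quality bins than the same reads pooled.

For many samples at 1–2×, use the mixture, preferably with at least 10 samples. One way to fit it starts from x_ij, the reads mapped to contig i from sample j. Initialize K bins by hierarchically clustering the 10–30% of contigs with the most reads, using cosine distance. Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij, then update bin weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij, normalizing each. Repeat until convergence and assign each contig to its most probable bin. Choose K to minimize BIC = −2 log L + K(P+1) log N, for likelihood L, P samples and N contigs. The mixture separates strains only partly and struggles with species whose abundances change proportionally.

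Results differ between labs, so check your sample count, especially before paying to sequence a time series or planning around a newer binner. Simulate a comparable community, with realistic variation between samples, at your pooled depth over 5, 10, 20, 40 and 80 samples, using a few seeds. Compare your binner with MetaGen on precision, recall and adjusted Rand index.

Adding samples can be right when each keeps its depth. On human gut data at constant per-sample depth, the newer binners VAMB and SemiBin2 beat single-sample binning only above 10 samples and do best near 20.

By default, keep coverage profiles separate and, for a coverage-based binner, first try 10–20 samples from contrasting conditions (6–12× each from a 120× budget). If you need many shallow samples, use the mixture.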